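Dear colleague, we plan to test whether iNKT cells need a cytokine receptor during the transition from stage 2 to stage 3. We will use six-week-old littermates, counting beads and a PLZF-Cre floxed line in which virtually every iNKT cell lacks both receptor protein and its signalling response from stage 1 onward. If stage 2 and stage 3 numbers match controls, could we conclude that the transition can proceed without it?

Percentages can conceal an overall loss, but your beads will give absolute counts.

The subtler issue with any negative result after targeted removal is that survivors of the treatment may be doing the work. With Il2rb, PLZF-Cre gives normal populations despite a severe germline phenotype, probably through delayed, partial excision and leftover receptor.

Such masking needs functional protein to be present at the step under study. In your line, protein and response are gone a stage earlier, in virtually every cell. That is the condition under which a conditional knockout gives a fair test. Run the ordinary comparison, and read closely matching counts as evidence that cells can make this transition without the receptor.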